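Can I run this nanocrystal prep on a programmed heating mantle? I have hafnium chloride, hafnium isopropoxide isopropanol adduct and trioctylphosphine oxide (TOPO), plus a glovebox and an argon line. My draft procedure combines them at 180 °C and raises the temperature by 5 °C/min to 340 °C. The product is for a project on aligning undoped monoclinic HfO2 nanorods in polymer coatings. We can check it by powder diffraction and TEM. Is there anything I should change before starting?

Best answer: Your program is suitable as written. Gradual heating causes trouble when someone needs tetragonal hafnia from these reagents. Crystals appear to nucleate between 200 and 340 °C and grow along one axis into monoclinic rods, so that person has to add the powder to TOPO already at 340–390 °C. Your project calls for monoclinic rods, which are exactly what the ordinary ramp supplies.

1. In the glovebox, mix 2 mmol of HfCl4 (0.64 g) with 2 mmol of the isopropoxide adduct (0.95 g). Keep the mixture sealed during transfer to protect it from moisture.
2. Put 10 g of degassed TOPO in a 100 mL three-neck flask under argon and warm it to 180 °C. Place the temperature probe in the liquid.
3. Add the solids against an argon counterflow with good stirring. Vent the flask into the hood and use a shield, because the reaction releases flammable and corrosive vapors.
4. Ramp at 5 °C/min to 340 °C, which takes a little over half an hour. There is no benefit in rushing, and a very fast ramp might shift the product toward dots.
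5. Hold at 340 °C for the standard two hours.
6. Cool to about 80 °C, wash with acetone, and collect the particles by centrifugation.
7. Record a powder pattern and compare it with a monoclinic HfO2 reference. Broad peaks are normal for crystals this small.
8. Measure the length and width of a few hundred particles by TEM. Expect rods roughly 8 nm long and 3 nm wide, with an aspect ratio well above 2.

The explanation for the rod growth is inferred, but the procedure is reproducible at this scale. Once diffraction and TEM confirm your product, go ahead with the coatings.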